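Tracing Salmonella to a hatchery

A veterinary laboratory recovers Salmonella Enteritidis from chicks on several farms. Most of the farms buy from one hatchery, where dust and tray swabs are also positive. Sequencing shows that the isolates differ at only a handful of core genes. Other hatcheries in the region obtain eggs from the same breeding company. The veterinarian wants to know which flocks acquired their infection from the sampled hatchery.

The answer depends on which isolates share the hatchery population's ancestry, and small distances alone cannot establish that. Imagine that all hatchery isolates share two allele changes. One has no further changes, while another has eight of its own. An outsider retaining the ancestral profile is only two alleles from the first, although the two true members are eight apart. A cutoff can admit that outsider. UPGMA, which assumes equal rates of change, will join it before the divergent member. Neighbor joining allows that member a long branch within its own clade.

Begin by sequencing many hatchery isolates, so that shared changes can be recognized. Include closely matching isolates known to be unconnected, and a somewhat more distant outgroup of the same sequence type.

Call core alleles both from assemblies and directly from reads, combine the calls, and ignore missing loci pairwise. Assembly-based calls alone are a reasonable alternative. Read-based core calls alone can misplace an outsider, possibly because more loci go uncalled.

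Next, build a neighbor-joining tree rooted on the outgroup. Provisionally accept the clade holding the hatchery isolates and flocks with documented links, and show distances beside it. Avoid deciding from a minimum spanning tree, which can be ambiguous.

Always confirm with whole-genome MLST or SNPs. For SNPs, use a close, preferably closed reference, remove variants occurring three or more within 1,000 bases, and infer a bootstrapped maximum likelihood tree. Recount SNPs with the outgroup removed.

Finally, list the variants separating each excluded isolate from every member. Examine reads where analyses conflict, since they count indels, repeats and intergenic changes differently, and settle membership alongside delivery records. This procedure rests on limited experience with Listeria, so check that your known unconnected Salmonella isolates really fall outside the clade.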